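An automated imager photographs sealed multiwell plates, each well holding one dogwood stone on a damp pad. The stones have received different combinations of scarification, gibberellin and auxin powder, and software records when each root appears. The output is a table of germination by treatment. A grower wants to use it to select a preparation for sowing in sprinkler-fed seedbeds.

Suppose hormone uptake is roughly permeability × outside concentration × contact time. Sealed wells prolong contact, so even intact stones may absorb enough, making scarification look unnecessary. Sprinklers shorten contact, so sufficient uptake may require the permeability that scarification supplies. This model is untested, but it shows how rankings could reverse and why imaging more plates cannot settle the choice. Therefore, sow untreated stones, each single treatment, scarification plus gibberellin, and the full combination in normally irrigated beds. Compare live seedlings per stone after at least two months of growing weather before eliminating any component.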